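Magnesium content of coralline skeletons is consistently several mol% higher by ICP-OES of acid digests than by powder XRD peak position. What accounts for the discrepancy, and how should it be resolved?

Most likely, the methods are measuring different Mg pools. Peak position reflects Mg in the calcite lattice, whereas digests also include any dolomite, magnesite, brucite, organic-bound Mg and sea salt. The peak maximum also underrepresents Mg-rich calcite domains, and calibration choice can shift the result.

Split one powder and rerun both methods before and after rinsing and buffered peroxide cleaning. A falling ICP value implicates salts, organics or brucite. Express both results as molar Mg/(Mg + Ca).

For XRD, add a silicon standard, use a calibration based on synthetic magnesian calcites and fit the whole pattern. A high-angle shoulder on the (104) peak suggests Mg-rich carbonates. If a gap remains, locate the excess by microprobe mapping.

Report XRD as lattice Mg and ICP as bulk Mg, without forcing agreement.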